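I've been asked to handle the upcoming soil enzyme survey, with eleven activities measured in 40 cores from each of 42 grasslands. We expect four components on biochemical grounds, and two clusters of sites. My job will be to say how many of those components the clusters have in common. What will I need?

Comparing separate PCAs won't do, since exactly shared components often miss .95 congruence even when rotated for maximal agreement. I need one joint fit, standardized within sites, with some loadings equal everywhere and the rest cluster-specific. Knowing the total helps: in simulated data the shared count is then usually right, versus about half the time otherwise. Merely similar components can still pass as shared. I'll plot explained variance for zero through four specific components and call shared whatever remains common once the curve flattens.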